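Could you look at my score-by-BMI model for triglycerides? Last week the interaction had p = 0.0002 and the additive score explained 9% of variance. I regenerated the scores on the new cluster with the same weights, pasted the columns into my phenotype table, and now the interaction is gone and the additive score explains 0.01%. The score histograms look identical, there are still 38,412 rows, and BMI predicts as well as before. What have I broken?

You've almost certainly attached the scores to the wrong people. The new cluster probably wrote the samples in a different order, and pasting matched them by position. That preserves the histogram, row count and BMI effect while destroying anything that depends on whose score it is.

The quickest check is to join the original old and new score files by participant ID and correlate the scores, which should give essentially 1. Use the raw output files, because your pasted table may already have the wrong IDs beside the scores.

1. If they agree, the paste was the problem. Rebuild the table from a clean phenotype file, merging on ID (both FID and IID for PLINK output). Confirm that the IDs are unique and all 38,412 match, then recompute the standardised score and its product with BMI.

2. If they disagree by ID but match when each is sorted by value, the labels were scrambled upstream. Look for a .fam or .sample file that doesn't belong with the genotypes, or a script that reattached IDs after sorting. Restore the correct sample file and rescore.

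3. If even the sorted values differ, the scoring itself changed, which is much less likely with identical histograms. Check that per-chromosome scores were summed by ID, then compare the logs for variants used, genome build and effect allele column. Rescoring one chromosome on both clusters should locate the difference.

If the old files are gone, just merge the new output by ID and fit the additive model. Getting back to about 9% confirms the repair, and with the same people and covariates the interaction should return to p = 0.0002. The broken run is no evidence against last week's result.

When you script the merge, read IDs as text so that leading zeros survive, and make the pipeline stop if any ID is unmatched or the additive variance explained falls well below 9%.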